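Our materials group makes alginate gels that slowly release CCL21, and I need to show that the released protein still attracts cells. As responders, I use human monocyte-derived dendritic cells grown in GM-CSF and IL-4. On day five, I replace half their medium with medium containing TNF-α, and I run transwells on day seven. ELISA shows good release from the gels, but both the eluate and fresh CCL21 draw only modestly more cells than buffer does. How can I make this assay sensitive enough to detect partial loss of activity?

A transwell count reflects the cells' CCR7 as well as the chemokine's activity, and IL-4 holds CCR7 down during maturation with TNF-α. Your medium exchange leaves about half the remaining IL-4 behind, while just 1 ng/mL is inhibitory over two days. Continued exposure can cost up to about half the migration and can also raise background movement. Concentrating the eluate would correct neither effect, so start with the responders.

1. On day five, gather both floating and loosely attached cells, centrifuge them and discard all the old medium.
2. Fill the tube with cytokine-free RPMI, spin and decant. Do this two or three times. This is the change that matters most, and it must precede TNF-α because suppression begins within hours.
3. Replate for 48 hours in RPMI with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Add neither IL-4 nor IL-13, which also suppresses CCR7. The cells will stay viable and keep their identity over this period.
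4. Verify CD1a and DC-SIGN, then examine CCR7, CD25 and CD83 against immature cells. CD83 by itself can make poor responders look ready.
5. Prepare fresh and released CCL21 at matched concentrations in RPMI with 1% human albumin. Start at 500–1000 ng/mL and include serial dilutions, since a saturating dose can hide lost activity.
6. Allow five hours for migration across 8 µm pores. Subtract the medium-only count for fresh protein and the blank-gel eluate count for released protein, separately for each cell preparation. Compare the resulting dose-response curves within each donor.

The size of the improvement is not widely established and differs among donors. Before spending your gel samples, split a cell batch, mature it with and without IL-4, and see how well each half distinguishes fresh CCL21 from medium.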